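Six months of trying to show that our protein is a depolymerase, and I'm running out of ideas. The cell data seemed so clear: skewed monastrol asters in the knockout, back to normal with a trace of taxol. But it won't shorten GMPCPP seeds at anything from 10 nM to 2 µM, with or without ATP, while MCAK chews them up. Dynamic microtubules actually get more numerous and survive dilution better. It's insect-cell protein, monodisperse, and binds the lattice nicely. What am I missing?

Your protein is probably a stabiliser. It binds the lattice, increases microtubule number and protects against dilution, while MCAK shows that your assay can detect depolymerisation. The cell data can fit too: losing a protein that builds or stabilises microtubules can also give skewed asters that a trace of taxol corrects, so they don't tell you which way yours acts. That may not hold in every system, so check it in your knockout (step 4).

I'd stop the depolymerase assays and work through these:

1. Test for fewer catastrophes or more rescues, which is my best bet. Use TIRF with GMPCPP seeds, 10 to 12 µM tubulin and 0, 10, 100 and 1,000 nM protein, imaging every two seconds or so. Measure growth speed, shrinkage speed and both transition frequencies. You may be able to get these from movies you already have. Some stabilisers also slow growth, so part of your original idea could survive.

2. Test nucleation, which could explain the extra microtubules. Leave out the seeds, titrate tubulin from about 3 to 15 µM, and count microtubules at a fixed time. A lower threshold would support a role in forming or preserving new microtubules.

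3. Check whether bundling explains the protection. Repeat the dilution on sparse, single microtubules, with a matched storage buffer control, since glycerol stabilises them too. Protection of single filaments points to a direct effect on the lattice or ends.

4. Take the prediction back into cells. Compare parental, knockout and add-back lines after ten minutes on ice, and track EB3 comets for growth speed and lifetime. I'd expect fewer cold-stable fibres in the knockout, restored by add-back or perhaps by low-dose taxol. Also chill for an hour, rewarm and measure spindle volume over time, including time zero. Slower regrowth in the knockout would support a role in assembly.

Start with your existing movies and the cold treatment, since both take only days. I'd only look for a missing partner or modification if the knockout turned out to have more stable microtubules, contradicting the purified protein.

Your six months aren't wasted, either. The seed experiments are a well-controlled negative, and the dilution result could be the central figure of a stabiliser paper.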